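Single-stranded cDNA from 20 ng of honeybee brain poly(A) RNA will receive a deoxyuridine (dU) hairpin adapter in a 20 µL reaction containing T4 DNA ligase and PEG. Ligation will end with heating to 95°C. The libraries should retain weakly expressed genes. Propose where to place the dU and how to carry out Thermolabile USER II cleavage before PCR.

Model answer: Continued ligation during cleavage is no danger, because the heating inactivates the ligase.

Heating removes nothing from the tube, however, and residues of a preparation can slow whichever enzyme comes next. Blood extracted with dichloromethane reads low in an enzymatic assay for oxidised glutathione, probably because some solvent follows it into the reaction. Here the spent ligation would follow the cDNA into the digest. Hairpins left intact would amplify poorly, and scarce transcripts could be scored as unexpressed.

USER II cleaves only about 10% of product in that mixture, despite cleaving about 97% of free adapter in ligation buffer. Carryover is the probable explanation, with no culprit established. Purification gives about 86% cleavage for about 9% loss, and is worthwhile even though recovery may be lower at this input.

Place the dU in the stem, where it is cut more completely than in the loop. Dilute the ligation to 50 µL, bind it to a silica column that keeps short single strands, and elute in 16 µL of water. Add 2 µL each of 10× CutSmart and USER II, incubate at 37°C for 15 minutes, and repurify for PCR.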